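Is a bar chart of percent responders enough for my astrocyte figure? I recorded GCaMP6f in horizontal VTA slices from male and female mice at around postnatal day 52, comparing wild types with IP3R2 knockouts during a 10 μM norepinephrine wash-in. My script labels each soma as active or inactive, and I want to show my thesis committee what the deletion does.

Scoring cells as active or inactive works when knockouts go silent, but in the VTA most may still respond, leaving your bars nearly equal. Verify your wild types first: almost all can activate at this dose, although labs get conflicting results for unexplained reasons. Then calculate (F − F0)/F0 against a constant pre-drug baseline, and plot peak and area for the response's first minute. Look for big oscillations giving way to a steady elevation about a third as tall. That pattern is not widely replicated, so inspect your own traces.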